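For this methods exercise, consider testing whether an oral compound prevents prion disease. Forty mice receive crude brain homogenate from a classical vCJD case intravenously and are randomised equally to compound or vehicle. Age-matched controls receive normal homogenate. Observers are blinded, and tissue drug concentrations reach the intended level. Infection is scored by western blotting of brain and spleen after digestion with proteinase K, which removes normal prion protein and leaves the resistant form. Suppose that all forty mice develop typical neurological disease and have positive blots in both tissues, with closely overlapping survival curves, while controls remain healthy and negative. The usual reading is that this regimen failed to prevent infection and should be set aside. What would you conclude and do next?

The recorded outcome is twenty affected mice out of twenty in each arm. A mouse enters that count by showing protease-resistant prion protein in its tissues, so the first question is whether that signal could appear without an established infection.

Residual inoculum is one route, since injected homogenate already contains resistant protein and the spleen captures material from blood. However, leftover material would not plausibly explain positive brains together with typical neurological disease in every animal after intravenous exposure. That combination indicates replication and spread to the nervous system. Incomplete digestion of normal protein could also produce bands, but it should do so in the controls, which are negative.

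The illness could in principle be a reaction to crude brain material. Recipients of normal homogenate stayed healthy, which argues strongly against that. Prion disease and resistant protein are also known to diverge in some transmissions, so a negative blot would not necessarily have proved protection. Here there are no negative blots among challenged mice to interpret, and the clinical and biochemical findings agree under blinded observation.

A real drug effect might still leave the final count unchanged, because terminal blots can look alike even when replication has been slowed. Useful slowing should delay death, however, and the survival curves closely overlap. Failed delivery is an equally poor explanation, since tissue concentrations reached their target. A challenge that infects every animal could overwhelm weak protection that might appear at a lower dose, but without even a delay, nothing in these results supports spending another long animal experiment on that possibility. It only limits the claim to the conditions tested.

The usual reading holds, with high confidence. This regimen did not prevent infection or appreciably prolong survival after this intravenous vCJD challenge. The negative result should be written up with the dose, schedule, tissue exposure and survival estimate, and the regimen set aside without further experiments.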